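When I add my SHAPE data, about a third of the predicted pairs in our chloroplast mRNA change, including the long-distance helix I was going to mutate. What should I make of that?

A change that large is normal for a long RNA, and I'd keep your helix as a candidate. With good replicates and low background, the SHAPE-directed model better describes your sample's dominant structure. But it penalizes pairing reactive bases, so it can hide transient or protein-dependent helices, even in suboptimal structures.

Run partition functions with and without SHAPE, with no maximum pairing distance. Rank long-range helices by probability within the shared, SHAPE-only and thermodynamics-only groups, and shortlist from each. A reactive strand or local partner doesn't exclude yours, nor would reprobing the same sample. Quiet strands don't prove it, because SHAPE doesn't identify partners, and bound proteins can also protect chloroplast RNA in vivo.

Long-distance pairs are the least reliable predictions, so yours could still be wrong. If it ranks well without SHAPE, ideally with covariation support, test a full compensatory set in your functional assay. Double-mutant activity clearly above both singles supports pairing.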